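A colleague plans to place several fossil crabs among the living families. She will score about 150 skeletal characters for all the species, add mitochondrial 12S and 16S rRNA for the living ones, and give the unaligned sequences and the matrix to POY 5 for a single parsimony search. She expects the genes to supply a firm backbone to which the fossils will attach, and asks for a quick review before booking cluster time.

The backbone may be less independent of the skeletal matrix than this plan assumes. In chelicerate SSU and LSU D3 rRNA analyzed in POY 4.0, replacing the morphological matrix can alter the implied alignment and remove a clade that structurally aligned sequences strongly support. Crab mitochondrial genes in a later version of the program lie outside that setting, so this is a reason to check, and a single search cannot provide the check.

She should prepare a second version of the sequences, loading sites confidently aligned by secondary structure as prealigned and each ambiguous stretch as its own unaligned fragment. In chelicerates, the full structural protocol gives steadier relationships across matrices under equal costs, although that does not establish accuracy.

She should then run both versions under equal costs with her matrix, and again with an alternative matrix. Searches of genes alone and skeletons alone will reveal any clades lost on combination. Slightly shorter unconstrained trees deserve no preference, because freer alignment lowers cost.

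Book time for these extra searches, and report any grouping that changes with the matrix as unsettled.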